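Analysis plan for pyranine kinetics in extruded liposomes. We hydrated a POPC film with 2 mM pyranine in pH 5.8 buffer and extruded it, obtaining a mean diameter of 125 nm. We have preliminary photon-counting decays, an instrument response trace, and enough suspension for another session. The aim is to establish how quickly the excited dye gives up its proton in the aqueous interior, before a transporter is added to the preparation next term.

These decays sum the emission of every protonated dye molecule excited, whether it is outside a vesicle, free inside, or associated with the membrane. A wide lumen and a hydrophilic dye suggest the bulk rate of 9 ns⁻¹, but we should expect roughly half that. Millimolar trapped dye faces tens of millimolar inner-leaflet lipid, so even weak association could matter. Calculating the interfacial share of the volume misses this by assuming evenly distributed dye.

1. We will gel-filter shortly before measuring. This matters most, because external dye otherwise dominates and makes the decay look like bulk water.
2. We will excite near 400 nm and detect at 440–470 nm. Our pH is well below the trapped dye's pKa of about 7.1, so most dye starts protonated.
3. We will fit the initial decay with the instrument response included, starting at 5 ns⁻¹ and floating between 2 and 12 ns⁻¹. The result is an effective rate, since free and associated dye may both contribute.
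4. We will analyze recombination separately using p(t) ∝ I(t)exp(t/τ), where I is intensity and τ ≈ 5.5 ns. The late log-log slope is about −d/2 for diffusion dimensionality d, although buffer scavenging can distort it.
5. We will compare free dye, unfiltered vesicles and filtered vesicles at matched buffer and pH. Only the last should be markedly slower. If it gives 9 ns⁻¹, we will first check for leakage or incomplete filtration.
6. We will use loaded, protein-free vesicles as the transporter baseline. Questions about surface proton transfer will need a lipid-tethered probe, because trapped dye can miss changes there.

The starting value rests on limited evidence, and binding is only inferred. We will test it with anisotropy and by varying dye loading and salt, and remeasure under new conditions, especially with anionic lipids, which should repel the dye.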